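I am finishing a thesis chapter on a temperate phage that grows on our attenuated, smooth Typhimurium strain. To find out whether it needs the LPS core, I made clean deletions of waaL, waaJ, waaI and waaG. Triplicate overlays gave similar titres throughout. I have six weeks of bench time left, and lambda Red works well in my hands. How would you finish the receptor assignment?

Spend that time on a core mutant that is still smooth. Every deletion you have removes O-antigen, potentially giving the phage access to outer membrane proteins it cannot normally reach. Your entire panel could therefore be sensitive even though infection of the parent depends completely on a core sugar.

1. Knock out waaB and complement it. This removes Gal II, a side-branch galactose, while preserving the main chain that carries O-antigen.
2. Compare their LPS with the parent's by silver staining. A faint ladder would make continued sensitivity hard to interpret, because proteins might again be exposed.
3. Repeat the overlays. Express titres on smooth mutants as a fraction of the parent's, and titres on truncations as a fraction of that on ΔwaaL, your rough strain with a complete core.
4. Assay adsorption across the whole collection, however well each strain plaques. Try 0.01 phage per cell for 20 minutes, refining the timing with a parental time course. The fraction bound equals 1 − (supernatant titre / cell-free control titre).
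5. Mix phage with purified LPS before adding cells. Gal II binding predicts blocking by parental and complemented LPS, but none by ΔwaaB LPS.
6. Remove candidate proteins, such as OmpC, from both the parent and a rough strain. An effect confined to the rough strain points to a route opened by O-antigen loss.

The deciding result is resistance in ΔwaaB that disappears on complementation, which means the normal route requires Gal II. Should ΔwaaB remain sensitive, claim only that this one sugar is unnecessary. Where a truncation binds poorly yet plaques normally, the core probably assists attachment to rough cells without being essential there.

Such a change of route has been shown for just one phage and host background, so present it as a possibility you tested.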